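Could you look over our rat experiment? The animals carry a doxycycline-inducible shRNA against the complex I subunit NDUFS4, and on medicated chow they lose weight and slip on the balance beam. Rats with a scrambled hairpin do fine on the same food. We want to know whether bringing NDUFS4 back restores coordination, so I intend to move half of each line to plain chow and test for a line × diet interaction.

Switching chow changes two things. It releases the knockdown, and it removes an inhibitor of mitochondrial translation that may hurt only rats already short of complex I. Your scrambled controls lack that vulnerability, so either effect would produce your interaction.

Restore NDUFS4 while the drug continues:

1. Recode its cDNA to escape the hairpin, and package it in an AAV that reaches the affected neurons.
2. Pilot doses for near-normal expression without cardiac overload.
3. Randomize impaired rats, balanced for beam score, to this vector or empty vector, with doxycycline unchanged. This comparison answers your question.
4. Include withdrawal, medicated scrambled, uninduced and healthy vector-treated groups.
5. Track weight and slips for about twelve weeks. Sample brain, heart and muscle protein at baseline, early and at the end, adding complex I activity and neuron counts.

Recovery on the drug supports rescue by NDUFS4, whereas recovery only off it implicates doxycycline. If the vector fails, first examine delivery, toxicity and neuron loss. Evidence for this sensitivity is thin and differs between labs, so check by medicating rats depleted of NDUFS4 another way.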